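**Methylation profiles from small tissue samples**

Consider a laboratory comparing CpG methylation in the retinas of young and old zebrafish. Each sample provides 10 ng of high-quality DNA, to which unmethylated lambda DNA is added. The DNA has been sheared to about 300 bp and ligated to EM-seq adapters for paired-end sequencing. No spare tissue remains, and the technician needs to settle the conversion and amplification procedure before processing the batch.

Denaturation deserves special attention when a few nanograms of DNA must be amplified as fragments several kilobases long. One break between the adapters makes a strand unamplifiable, and long strands offer many places to break. For those libraries, about 67% formamide at 80 °C gives more product than the standard conditions, probably because more strands stay whole.

These retinal fragments are only 300 bp long. Each presents about one-twentieth as many places to break as a 6 kb fragment, so little loss is expected from brief heating. Low input alone is no reason to alter the step, and no benefit has been established for short-read libraries. The technician should use the standard procedure.

1. Protect the modified cytosines with TET2 and BGT, and stop the reaction as the kit directs.
2. Purify the DNA on beads and recover 16 µL of eluate, taking care to leave the beads behind.
3. Add 4 µL formamide to obtain 20 µL at 20%.
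4. Incubate at 85 °C for 10 minutes in a preheated cycler. Transfer immediately to ice, because APOBEC needs the strands to remain separate.
5. Add the deamination reagents, bringing the standard reaction to 100 µL, and incubate for the time specified in the kit.
6. Purify again and amplify with indexed primers and the kit's uracil-tolerant polymerase. Use the cycle number recommended for 10 ng.
7. Clean up the libraries, measure their concentration and size distribution, and pool them for sequencing.

After alignment, confirm that nearly all lambda cytosines read as converted, since incomplete deamination appears as false methylation. Examine duplicate rates and CpG coverage at the same depth across samples. If these checks are satisfactory, remove duplicates and compare the two age groups as planned.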